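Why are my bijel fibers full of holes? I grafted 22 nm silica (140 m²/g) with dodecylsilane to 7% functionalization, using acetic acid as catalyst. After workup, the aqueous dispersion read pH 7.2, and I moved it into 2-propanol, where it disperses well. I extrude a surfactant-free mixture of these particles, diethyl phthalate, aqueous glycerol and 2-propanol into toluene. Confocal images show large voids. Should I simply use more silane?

A quick diagnosis of leftover acid would send you after the wrong variable. That problem arises when acid-grafted silica goes straight from a few water washes into alcohol. The dispersion is then still near pH 3, and the weakly ionized particles give coarse domains even with suitable grafting. Your dispersion read pH 7.2 before transfer, which is already within the desired range of 7–8.

So yes, use more silane. At neutral pH, 7% dodecyl functionalization is low enough to explain macrovoids. Aim for about 17%. The moles of silane equal the target fraction times silica mass times specific area times silanol density, divided by Avogadro's number. Assuming 4 silanols/nm², you need about 0.16 mmol per gram.

Keep your workup and precursor composition as they are. Prepare a batch slightly to either side of the target too, because the best value may differ for your silica and structures can coarsen again around 20%. Then image each fiber from center to edge and choose the most uniform fine network.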